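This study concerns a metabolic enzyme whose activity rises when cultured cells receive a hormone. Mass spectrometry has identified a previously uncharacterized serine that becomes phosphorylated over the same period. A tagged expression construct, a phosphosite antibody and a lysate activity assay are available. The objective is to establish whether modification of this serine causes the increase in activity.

**Constructs.** Alanine and glutamine substitutions will be made together. Alanine alone is insufficient because, if it disables the enzyme, the hormone response will vanish whatever the phosphate does. At Ser-505 of phospholipase D1, alanine reportedly eliminates basal activity, whereas glutamine preserves it and gives the informative mutant. That precedent is limited to one site, so measurement will decide our choice.

**Selection.** Untreated cells carrying mutant (M), wild type (W) or empty vector (V) will be assayed at matched construct expression. Retained activity will be calculated as (M − V)/(W − V), which removes the endogenous contribution. Before viewing hormone responses, we will select a mutant whose value is near one relative to replicate variation. If neither qualifies, we will report that these mutants cannot resolve the question.

**Primary comparison.** Absolute activities and fold changes will be reported with and without hormone. Normal resting activity with a lost response will support causation, provided the kinase still activates and mutant phosphorylation falls. Catalytically inactive and glutamate constructs will represent complete loss of function and possible phosphate mimicry.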